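To see how the protein 14-3-3 grips a phosphorylated peptide, crystallographers tether the two and have a kinase add the phosphate. Sometimes the tether occupies the binding site instead, probably because the kinase has phosphorylated it as well. An enzyme's chemistry can extend beyond its assignment, leaving an unplanned molecule to be misread.

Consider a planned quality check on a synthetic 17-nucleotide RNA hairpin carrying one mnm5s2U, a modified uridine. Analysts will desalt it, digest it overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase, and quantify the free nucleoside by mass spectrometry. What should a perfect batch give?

Here too enzymes stand between the material and its identification, and any unplanned product comes at the expense of the expected one. With the digest in the kinase's place, the reading could fall below one per hairpin, and a good batch could be rejected.

In natural transfer RNA, this cocktail can release some mnm5s2U as an unidentified product 154 daltons heavier. Undercounting can thus persist when the resistant two-nucleotide fragment has almost gone and added standard is recovered well. The evidence is slim, and a hairpin may behave differently.

The analysts should search the full run at mass-to-charge 458.1 ± 0.2, besides 304.096 for the nucleoside and 610.121 for the fragment. After confirming identities, they should count all three, labelling the sum semiquantitative if it assumes equal detector responses.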